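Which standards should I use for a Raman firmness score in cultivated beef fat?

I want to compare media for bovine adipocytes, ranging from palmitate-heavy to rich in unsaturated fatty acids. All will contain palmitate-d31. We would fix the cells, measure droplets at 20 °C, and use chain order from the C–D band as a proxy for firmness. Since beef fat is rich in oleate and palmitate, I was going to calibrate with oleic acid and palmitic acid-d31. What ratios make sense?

Use the phospholipids DOPC and DPPC-d62 as your starting pair, at ratios from 0 to 8. Your acid blends will change shape convincingly, but no ratio captures the ordered droplets of palmitate-fed, fixed HeLa cells. The phospholipids cover almost that entire cellular range, with those droplets near pure DPPC-d62. With the acids, you risk misfitting your firmest samples.

Bovine adipocytes could well differ, so first dry both pairs at 0, 1, 2, 4 and 8. Measure several points per spot at 20 °C and overlay fixed droplets from your two most extreme media. You want consistent points and close agreement with both media, allowing very ordered droplets to peak slightly below DPPC-d62.

If that works out, make phospholipid spots every 0.5 and take about ten spectra each. Normalize over 2000–2300 cm⁻¹, interpolate, and fit droplets with a reference, background and linear baseline. Compare your media by fitted ratio, reading lower as more ordered, and enter droplets beyond either end as out of range.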